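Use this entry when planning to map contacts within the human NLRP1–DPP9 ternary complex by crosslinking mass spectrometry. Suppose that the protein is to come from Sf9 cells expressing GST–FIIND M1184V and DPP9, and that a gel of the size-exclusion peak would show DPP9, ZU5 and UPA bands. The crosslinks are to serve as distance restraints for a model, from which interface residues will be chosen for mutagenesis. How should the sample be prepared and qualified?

Add SUMO–UPA to the coexpression before making any protein for crosslinking. The complex you intend to model has two copies of UPA, one within a complete FIIND and one free. With only FIIND M1184V and DPP9 expressed in Sf9 cells, the free copy is in short supply. DPP9 still pulls down and coelutes, but SEC–MALS detects essentially just its dimer.

The gel cannot reveal this, since cleaved FIIND produces a UPA band by itself. Nor will a list of crosslinks necessarily expose it, because FIIND alone binds DPP9 weakly and the two UPA copies yield identical peptides. You could end up fitting a ternary model to contacts from a different species.

1. Fuse SUMO directly to NLRP1 residue 1213, so that processing in the cell gives UPA its authentic N-terminus.
2. Express this with DPP9 and TEV-cleavable GST–FIIND, residues 1064–1376. Stay with M1184V. Wild type also assembles when given UPA, but its oligomers run with DPP9 and would contaminate the sample.
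3. Bind the lysate to glutathione resin, cleave with TEV and separate by gel filtration.
4. Before adding crosslinker, analyse 50 µl at 0.5–1.0 mg/ml by SEC–MALS on Superose 6.
5. Look for two overlapping peaks, the earlier at roughly 250 kDa. That mass agrees with a DPP9 dimer carrying one FIIND and one UPA. If you find only about 200 kDa, you have DPP9 alone and should remake the batch after checking SUMO–UPA expression.
6. Analyse a small batch grown without SUMO–UPA in the same way. Different labs obtain different results, and this shows how your own material behaves. Omit the construct in future only if that batch gives the heavier species and you have verified its components.

Crosslink the fractions corresponding to the leading 250 kDa peak, and base the model and the choice of mutations on those restraints.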